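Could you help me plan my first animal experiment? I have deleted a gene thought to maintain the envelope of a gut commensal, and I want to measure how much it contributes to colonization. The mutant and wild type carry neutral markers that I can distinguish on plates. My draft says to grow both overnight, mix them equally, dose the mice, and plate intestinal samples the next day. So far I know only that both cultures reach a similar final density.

The most important change is to add a group dosed with exponentially growing cells. Some envelope mutants are deformed during growth yet look normal in stationary phase, and an overnight dose can make a severe defect appear negligible. The host will not necessarily reveal it, because cells may encounter bile before they resume dividing.

1. Measure a growth curve for each strain in your inoculum medium. Set harvest times separately, since the mutant may lag.

2. Image both strains in exponential and stationary phase in that medium, scoring length, width, and branching. Expression data cannot replace this, because shape can change while expression stays level.

3. Prepare one mixture with both strains stationary and another with both exponential. Check the morphology of the cells you actually administer.

4. Give both groups the same viable dose with the same handling. Calibrate by plating, since misshapen cells can yield different counts at the same optical density.

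5. For every mouse, calculate the competitive index as CI = (mutant/wild type recovered) / (mutant/wild type inoculated), using the plated ratio of the mixture it received.

6. Compare log(CI) directly between groups. The ratio of the geometric mean CIs estimates the effect of growth phase.

7. Compete the same mixtures in broth to detect general growth or handling costs. Measure survival after brief bile exposure in each phase to see whether fragility could explain a gap.

State the inoculum phase beside each CI. If the groups differ, report a defect that depends on that phase. If both are near one, the gene contributes little in your model at that time.

Evidence for this masking is limited, and early killing remains a proposed explanation. Your images and bile tests will show how pressing the extra group is, since it matters less if both phases behave alike.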